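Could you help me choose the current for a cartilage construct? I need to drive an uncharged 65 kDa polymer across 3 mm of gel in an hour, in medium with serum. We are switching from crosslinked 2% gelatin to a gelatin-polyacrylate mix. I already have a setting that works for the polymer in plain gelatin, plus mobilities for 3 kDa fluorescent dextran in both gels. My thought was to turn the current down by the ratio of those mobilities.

Get the mobility at your cargo's size before setting the current. Moving from a few kDa to around 70 can roughly halve mobility in gelatin but increase it by about half with polyacrylate present. Your scaling factor could therefore be off about threefold. That pattern is not well established and varies between laboratories, so verify it in your constructs.

First, run neutral 3, 10 and 70 kDa dextrans in your serum medium, in three or more channels of each gel. Measure resistance R as well, since polyacrylate lowers it, and calculate the field E = IR/L for current I and channel length L.

Next, record front speeds over matching powered and unpowered intervals, giving μ = (v_on − v_off)/E. Keep your original ratio only if it holds across sizes within error.

Finally, use the mix's 70 kDa mobility in I = dL/(μRt), with d = 0.003 m, t = 3,600 s, and the construct's own L and R, all in SI units. Confirm arrival with the real polymer, watching for rising resistance that might signal polyacrylate loss.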